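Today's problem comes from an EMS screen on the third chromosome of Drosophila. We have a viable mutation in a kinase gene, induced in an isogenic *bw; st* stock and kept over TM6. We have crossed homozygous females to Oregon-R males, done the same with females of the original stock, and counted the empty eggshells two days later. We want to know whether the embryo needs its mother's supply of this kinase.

That original stock may itself lose about half its eggs, apparently before the first mitosis ends, so matching hatch rates can conceal different failures. The evidence is thin, so measure your own flies. Keep the parent and add mutant/TM6 sisters, whose healthy hatching, used alone, could exaggerate the effect. Fix embryos about 50 and 90 minutes after laying, stain with DAPI, and assign mitotic cycles. Compare genotypes twice, first with every embryo, then with the parent's early arrest stage removed from all groups. Credit the kinase mutation if the controls now agree and the mutant lags both.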